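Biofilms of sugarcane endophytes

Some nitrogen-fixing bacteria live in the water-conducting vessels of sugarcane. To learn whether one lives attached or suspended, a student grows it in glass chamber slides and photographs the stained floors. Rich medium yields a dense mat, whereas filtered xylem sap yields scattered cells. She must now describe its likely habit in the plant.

Calling it free-swimming would be premature, because bare glass omits the cellulose it may normally grip. Restoring a similar surface can multiply coverage several times. Dissolve dopamine-linked carboxymethyl cellulose in water at 20 mg/mL and add 20 µL of 1 M NaOH per mL. Treat chambers overnight at 37°C and rinse three times. Repeat the sap culture in treated and untreated chambers, dividing stained area by total area and checking against matching sterile chambers. The benefit is not established across species, so let this comparison guide the description.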